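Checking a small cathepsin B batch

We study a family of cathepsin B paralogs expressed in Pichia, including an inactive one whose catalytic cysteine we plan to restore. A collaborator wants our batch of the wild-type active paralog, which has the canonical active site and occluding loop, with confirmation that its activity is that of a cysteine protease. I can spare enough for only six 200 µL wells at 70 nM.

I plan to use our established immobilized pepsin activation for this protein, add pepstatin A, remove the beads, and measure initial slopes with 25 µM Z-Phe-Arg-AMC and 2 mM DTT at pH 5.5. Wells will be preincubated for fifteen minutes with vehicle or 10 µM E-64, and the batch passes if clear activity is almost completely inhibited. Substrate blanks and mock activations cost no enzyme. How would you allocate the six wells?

At 70 nM enzyme and 25 µM substrate, each cathepsin B molecule has only about 360 substrate molecules to cleave. Z-Phe-Arg-AMC is a good substrate, and with a canonical active site I would expect several turnovers per second or more. If much of your batch is active, most of the substrate could become free AMC within a minute or so, perhaps before the first read. The vehicle wells would then be bright and flat, and the E-64 wells dark and flat. Comparing slopes could fail an excellent batch, and three replicates of each would just repeat the mistake.

The other worries look smaller. Any pepsin that escapes the beads faces both pepstatin and an unfavourable pH, and would not be inhibited by E-64 anyway. The likeliest Pichia contaminants are serine and aspartic proteases, which also would not pass your inhibition test. The released propeptide could inhibit the enzyme, but pepsin should digest it, and your activation is already established. The occluding loop does not prevent cleavage of this small substrate. E-64 tolerates 2 mM DTT, and 10 µM for fifteen minutes should be ample.

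Your shortage is therefore probably an artefact of the planned concentration. One well's worth at 70 nM makes seventy wells at 1 nM, where cathepsin B should still be easy to measure. I am quite confident that 70 nM is too high for a healthy batch, though the best concentration depends on this paralog and its active fraction. Dilution does make losses to plastic more important, so include about 0.01% Brij-35 in the buffer.

I would activate one well's worth and use a little for single wells at roughly 0.1, 1 and 5 nM, reading immediately after adding substrate. Choose a concentration that gives a clear linear slope while consuming less than about a tenth of the substrate. Then run three vehicle and three E-64 wells at that concentration, alongside your free blanks and mock activation. You will probably keep the other five wells' worth.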